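The protein LC3B runs faster on a gel once it is attached to lipid. Unfortunately, in purified reactions, a soluble intermediate can run just as fast. Measure that band and you overestimate attachment, and repeating the reaction simply gives you the overestimate again.

Or take DNA labelled with fluorescent nucleotides. Impurities from the dye stock can move with the DNA, so that even a sharp, reproducible band overstates the labelling. In both assays the error comes from two things sharing a place, and averaging cannot separate them.

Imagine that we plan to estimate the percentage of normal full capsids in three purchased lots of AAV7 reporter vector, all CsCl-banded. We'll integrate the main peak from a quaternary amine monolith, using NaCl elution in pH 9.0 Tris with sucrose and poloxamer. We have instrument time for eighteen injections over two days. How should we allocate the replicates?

Before dividing eighteen by three, notice that our percentage treats one peak as one substance. If a related form elutes there, every replicate inherits the same upward bias. Normal capsids are our lipidated protein or labelled DNA, and the suspected extra is a full capsid with its VP1 N-terminus exposed. We could report a very precise purity that is too high.

In AAV8, such particles survive CsCl, are only marginally more deamidated, and seem less potent. They mostly hide in the main peak without magnesium, and elute as a separate late peak with 10 mM MgCl₂. Whether 2 mM suffices is unknown, and for AAV7 all this remains a suspicion.

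So spend the first day's nine injections on selectivity. Run one lot in duplicate at 0, 2, 5 and 10 mM, and reinject any late fraction to see whether it keeps its position. Test intact fractions with an antibody to the VP1-unique region. On day two, run each lot in triplicate under the best condition, integrating any late peak separately.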